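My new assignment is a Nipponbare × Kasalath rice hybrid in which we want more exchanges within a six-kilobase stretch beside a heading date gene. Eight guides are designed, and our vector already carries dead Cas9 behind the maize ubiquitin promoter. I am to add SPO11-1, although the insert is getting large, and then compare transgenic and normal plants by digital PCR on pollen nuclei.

Ordinarily I would save space with cDNA, but here that gives a fusion that fails to rescue spo11-1 sterility and is unlikely to add crossovers. The introns stay.

I will put the genomic fusion into callus from a heterozygous mutant's seeds, find the homozygous null regenerants and compare their seed set with dCas9-only plants. If it rescues and remains intact in anthers, I can search many hybrid events for good protein, accumulation of each guide and binding at our site.

Across just six kilobases, miscalls could be as plentiful as crossovers. I will therefore mix Nipponbare and Kasalath pollen and type it in the same run as both hybrids. Its recombinant fraction is my background, giving a fold change of (transgenic − background)/(normal − background). My report will include the unsubtracted ratio and error from all three counts.

The approach has limited support and an uneven record elsewhere. Heterozygous descendants with and without guides will show whether it holds at this locus.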